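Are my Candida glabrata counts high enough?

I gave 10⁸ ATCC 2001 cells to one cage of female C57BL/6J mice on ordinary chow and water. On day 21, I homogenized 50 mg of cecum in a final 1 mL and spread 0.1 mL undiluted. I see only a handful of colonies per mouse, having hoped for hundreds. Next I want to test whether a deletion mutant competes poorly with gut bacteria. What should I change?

The usual fix is antibiotic water, but that disturbs the competitors and could conceal your mutant's defect.

Your model may already work. CFU/g equals colonies × dilution factor × homogenate volume ÷ (plated volume × grams), so five colonies means 5 × 1 × 1 ÷ (0.1 × 0.05), or 1,000 CFU/g. That is about what untreated carriers hold. The benchmark comes from a single facility, though. In other hands, similar doses can vanish within 2–6 days, and nobody knows why.

Confirm it with wild type in several cages, still on plain water, plus separately housed saline controls. Culture stool about twice weekly and cecum on day 21. Your detection limit is 200 CFU/g, so use less buffer or more plates. Go ahead if most mice level off and stay positive while controls remain negative.

If they don't, check inoculum viability and sensitivity, then accept that they may truly clear it. When you test the mutant, report the fraction positive along with log CFU/g, since its defect may show up as clearance.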